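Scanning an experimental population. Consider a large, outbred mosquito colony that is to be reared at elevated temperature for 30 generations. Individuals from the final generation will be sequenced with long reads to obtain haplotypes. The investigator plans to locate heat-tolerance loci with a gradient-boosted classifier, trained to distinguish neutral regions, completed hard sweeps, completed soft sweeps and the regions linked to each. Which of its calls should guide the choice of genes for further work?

Thirty generations is too short for most initially rare, moderately favored alleles to fix. The experiment will therefore produce partial sweeps, for which the classifier has no label.

The consequence in simulated Anopheles populations, analyzed by convolutional network, is that most centered partial hard sweeps are assigned to linked classes and very few to soft. Retaining only hard and soft calls then removes true targets. Training on partial sweeps restores the majority while largely preserving accuracy on the original classes. Agreement among laboratories is incomplete, and a boosted classifier applied to a colony may respond differently.

The investigator should accordingly simulate the colony's history, including its founding, and classify several hundred centered hard sweeps ending at each of 0.3, 0.6 and 0.9. Neutral windows and completed sweeps serve as controls. Frequent mislabeling calls for four further classes: partial hard, partial soft and their respective linked regions. Partial soft sweeps deserve separate scoring, as they are likely in an outbred colony and tend to gain less. If held-out detection improves with little penalty in false positives or original-class accuracy, genes should be chosen from both the partial and completed calls.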